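Injecting an activator-dependent transgene is meant to yield a fly line whose new gene can be turned on later. I read that constructs for several Wnt signals kill the animals first, with no activator present. Background transcription of a very potent product is the probable culprit.

My other reading concerns LKB1. Its supposedly dead K78I mutant restores gene expression in knockout cells, whereas the inactive D194A doesn't, probably because K78I still works a little. Both remind me that low activity may be ample activity.

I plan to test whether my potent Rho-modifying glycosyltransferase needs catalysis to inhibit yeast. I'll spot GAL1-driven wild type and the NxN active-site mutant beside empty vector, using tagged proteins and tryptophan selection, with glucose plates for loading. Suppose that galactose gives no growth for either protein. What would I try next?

I have two unmeasured "off" states, and either could leave enough function for a sensitive response. My promoter could behave like the fly one, and my mutant like K78I, especially when overproduced. I would then overlook a real glucose defect and wrongly rule out catalysis. Unlike the fly workers, though, I may want to keep my leak.

I'll turn to glucose, because wild type can already inhibit there, while galactose can stop even NxN. Equal failure after induction won't demonstrate catalytic independence. I'll take fresh, independent transformants from selective glucose, match them at OD600 1.0, and spot fivefold dilutions. If only wild type is inhibited on glucose, I'll count that as support for catalytic dependence. I'll also confirm by brief induction that the mutant protein is made. If both fail even on glucose, I'll lower plasmid copy number.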